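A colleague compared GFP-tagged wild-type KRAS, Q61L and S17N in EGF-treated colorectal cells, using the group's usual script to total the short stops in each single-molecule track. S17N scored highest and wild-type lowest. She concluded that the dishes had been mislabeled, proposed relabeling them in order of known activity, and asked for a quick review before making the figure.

Keep the labels unless sequencing shows a mix-up. Stops report binding to slow partners, including upstream ones. Inactive S17N holds SOS1 tightly, and EGF-recruited SOS1 can be trapped about double the time that BRAF is, which probably explains S17N exceeding Q61L.

She should track both partners under identical stimulation, then weight each free or bound state's trapped fraction by its estimated occupancy and sum them. Starved wild-type should be her low reference. Since results differ among laboratories, she should check for low GTP loading and see whether SOS1 depletion reduces S17N's stops.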